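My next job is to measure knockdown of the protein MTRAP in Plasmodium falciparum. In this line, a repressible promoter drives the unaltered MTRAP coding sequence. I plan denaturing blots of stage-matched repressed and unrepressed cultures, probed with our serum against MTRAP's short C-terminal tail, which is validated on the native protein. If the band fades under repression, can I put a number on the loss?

When does this serum mislead? On denaturing P. falciparum blots, it misses MTRAP that has the degradation tag DDtm fused to its tail, although the protein is there. My line has only a different promoter. Both cultures make the native protein, with the very tail on which the serum was validated, so a weaker band means less MTRAP.

I will use the tail serum as planned, take loading-normalised intensities within the linear range and report knockdown as 1 − (repressed signal / unrepressed signal).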